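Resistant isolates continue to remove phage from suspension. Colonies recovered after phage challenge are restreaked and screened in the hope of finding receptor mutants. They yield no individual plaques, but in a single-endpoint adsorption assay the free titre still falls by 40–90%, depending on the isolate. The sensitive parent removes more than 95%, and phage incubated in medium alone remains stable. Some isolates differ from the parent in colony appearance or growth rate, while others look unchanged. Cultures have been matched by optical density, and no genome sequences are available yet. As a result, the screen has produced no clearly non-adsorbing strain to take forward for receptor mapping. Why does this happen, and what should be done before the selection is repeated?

The likeliest explanation is that the selection recovers any cell that survives, and many survivors still bind phage. Some have a reduced, altered or masked receptor, or have lost only one of two receptors. Others adsorb normally but block DNA entry or replication. Mixed colonies and reverting mutants also remove phage through their sensitive cells. A single endpoint hides these differences: 40% removal represents at least a sixfold lower rate than more than 95%, so useful receptor mutants may already be in the collection.

Before selecting again, take the isolates through three single-colony purifications and spot their supernatants on the parent to detect carried phage or lysogeny. Then measure adsorption at about 10⁸ cells/ml and an MOI of 0.01, sampling at 0, 2, 5, 10 and 15 minutes, or until just before the first burst. Calculate rate constants using viable counts, because capsule, clumping and cell size distort optical density. Include a non-host strain to define background loss.

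At the last point, dilute a sample 100-fold and leave it for ten minutes before spinning. Released phage indicate reversible binding, as expected when a second receptor is missing. Slow adsorption suggests a scarce or altered receptor, whereas fast, irreversible adsorption suggests a later block, and those isolates can be set aside.

Sequence the parent and five to ten of the slowest or reversibly binding isolates, covering the different colony types. Different mutations in one gene or pathway are strong evidence, and complementation should restore both adsorption and plaquing. Mapping does not require zero binding.

If no candidate emerges, repeat the selection with 10 to 20 independent cultures, plated with phage at an MOI of about 10, and keep one colony of each type per culture to limit siblings. Screen with a short adsorption assay. Should that also fail, the receptor may be essential or redundant, and a transposon screen or neutralisation with purified surface components is the better route.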